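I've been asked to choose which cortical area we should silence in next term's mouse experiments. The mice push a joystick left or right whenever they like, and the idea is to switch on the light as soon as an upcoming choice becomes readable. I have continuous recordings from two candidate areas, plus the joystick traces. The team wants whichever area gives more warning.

A quick ranking from push-aligned decoding could simply pick the slower area. Longer relaxation stretches the accuracy ramp even without predictive power.

Our trigger won't know when pushes are coming, so I'll sample past-only windows on a regular grid, labelled left, right or nothing at several horizons. I'll rank areas by held-out log-loss improvement for direction, at natural frequencies.

Any aligned curve must beat a simulation with that area's dynamics and independently gated pushes, a null that permutation can't supply. Only simple models back this, so I'll replay untouched sessions through the trigger before recommending anything.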